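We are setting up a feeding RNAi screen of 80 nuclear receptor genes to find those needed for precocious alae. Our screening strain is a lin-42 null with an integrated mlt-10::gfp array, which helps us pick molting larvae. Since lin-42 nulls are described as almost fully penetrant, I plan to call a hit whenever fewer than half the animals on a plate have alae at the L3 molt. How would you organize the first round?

Test the strain before using any library clones. Your cutoff borrows its baseline from unmarked animals, yet mlt-10::gfp alone can leave only a minority of lin-42 nulls with early alae. Even empty vector might qualify as a hit.

First, hatch marked and unmarked nulls onto empty-vector bacteria at low density, because hunger also suppresses the phenotype. Allow well over 80 eggs per strain to obtain 20 scorable larvae, as most arrest early. At the L3 molt, classify alae by DIC as absent, partial or complete. Run Fisher's exact test on the proportions with any alae and with complete alae.

If the marked strain falls short, screen the unmarked one, staging by vulval invagination once you have verified that landmark. Avoid substituting scm::gfp, which can wipe out nearly the whole phenotype. The elt-5::his-24::mCherry reporter is more promising, but pilot it too, since these effects are known from just one allele.

Finally, judge clones against concurrent empty-vector plates of the same strain, and confirm every hit in reporter-free animals.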